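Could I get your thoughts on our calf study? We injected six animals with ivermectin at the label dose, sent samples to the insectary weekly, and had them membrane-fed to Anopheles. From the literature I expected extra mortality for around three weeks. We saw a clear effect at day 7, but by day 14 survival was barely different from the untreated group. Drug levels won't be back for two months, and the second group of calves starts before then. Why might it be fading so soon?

Most likely, levels by day 14 have simply fallen below what kills your mosquitoes. After 0.2 mg/kg subcutaneously, one to two weeks of effect is plausible. Anopheles species differ severalfold in susceptibility, and formulation matters, so check whether the three-week reports match your species, product and dose. Young, lean calves may also have a shorter tail of exposure.

Next I'd check follow-up, since low concentrations kill slowly and a three-day count can miss what ten days would show. Ask, too, whether the insectary fed plasma. At equal ivermectin concentrations it can kill fewer An. dirus than whole blood but more An. minimus, with normal controls, so the direction needs testing in your species. Then consider underdosing from estimated weights or leakage, and any shipping delay that week.

The quickest test is to spike untreated calf blood (and plasma, if used) at roughly 1 to 100 ng/mL and feed your colony, alongside retained day 7 and 14 samples if available, with matched controls. If killing takes tens of ng/mL, early fading is unsurprising. If a few ng/mL suffices, suspect low exposure or sample handling. This is only a guide, since spiked blood lacks metabolites.

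For the second group, weigh each calf, confirm the injection stays under the skin, add days 3, 10 and 17, and compare full ten-day survival curves by calf. Ship blood chilled and dark, since freezing it can deter feeding, and freeze spare plasma. Before feeding that plasma, add fresh cattle red cells to a 35% haematocrit. This leaves 0.65 times the plasma concentration, and needs checking against fresh blood at matched, partly lethal concentrations. I'd keep the dose unchanged for comparability, but if three weeks is essential, discuss a higher-dose or long-acting arm with your vet, including approvals and withdrawal periods.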